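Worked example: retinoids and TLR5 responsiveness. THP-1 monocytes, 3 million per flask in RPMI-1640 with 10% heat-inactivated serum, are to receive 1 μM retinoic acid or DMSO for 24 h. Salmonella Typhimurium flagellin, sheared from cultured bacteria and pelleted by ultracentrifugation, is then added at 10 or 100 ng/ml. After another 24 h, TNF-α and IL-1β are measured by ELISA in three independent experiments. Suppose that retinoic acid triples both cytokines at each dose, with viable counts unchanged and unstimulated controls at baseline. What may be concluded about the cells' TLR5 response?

Let's start with what we are actually adding. Shearing Salmonella releases flagella, but also outer membrane fragments and vesicles, which pellet alongside them in the ultracentrifuge. With no further purification, we should expect lipopolysaccharide (LPS) and lipoproteins, which stimulate TLR4 and TLR2.

Could there be enough to matter? As a rough illustration, 1% LPS by mass gives us 0.1 to 1 ng/ml, which can stimulate CD14-bearing monocytes in serum. Undifferentiated THP-1 cells respond fairly weakly, but retinoic acid promotes their maturation and can increase their LPS sensitivity, so it could plausibly triple a contaminant response. Meanwhile, flagellin's TLR5-binding site is buried in intact filaments, so we have less active ligand than the nominal dose suggests.

Our controls don't separate these explanations. Unstimulated wells receive no contaminant, and unchanged viable counts only exclude a difference in cell number.

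We can conclude that retinoic acid triples cytokine secretion in response to this preparation, but not that it enhances TLR5 responsiveness. For that, we should repeat with endotoxin-depleted, monomeric flagellin and show that TLR5 blockade or knockout removes the enhanced response. A proteinase K-digested preparation and a TLR4 inhibitor would reveal how much LPS contributed.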